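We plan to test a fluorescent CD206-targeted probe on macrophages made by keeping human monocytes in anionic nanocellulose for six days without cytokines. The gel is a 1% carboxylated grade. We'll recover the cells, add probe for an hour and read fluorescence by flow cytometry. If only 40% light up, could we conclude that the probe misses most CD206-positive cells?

**Best answer:** You are inferring the state of your cells from the broad type of material they grew in. Materials of one type can produce very different populations, and a weak preparation then masquerades as a weak test reagent.

Your gel probably leaves only about 40% of cells expressing CD206. An excellent probe could give exactly your result and be wrongly discarded.

The anion's identity matters here, for unknown reasons. On limited evidence, phosphate yields roughly 80% positive cells, twice as many as carboxylate, and sulfate only about 25%. Stain for CD206 to establish your denominator, and include a competition control for receptor dependence. Grow the targets in 0.5% phosphorylated gel, kept almost undiluted: add one volume of 10× PBS per 19 of gel, then one of concentrated cells per 20.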